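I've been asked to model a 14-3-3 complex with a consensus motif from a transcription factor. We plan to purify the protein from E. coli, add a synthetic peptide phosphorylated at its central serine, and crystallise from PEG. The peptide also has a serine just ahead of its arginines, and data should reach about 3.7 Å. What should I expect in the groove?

Two similar sites and a blurry map make me pause. A reagent meant for one group can modify its neighbour, and the by-product then passes for the intended form. In 14-3-3 fusions, co-expressed protein kinase A can apparently do this to a linker serine preceding the arginines, which then binds backwards.

But that requires a kinase to meet the spare serine. Our phosphate is installed at one defined position during synthesis, so no rival phosphoserine exists. I expect the central serine in the phosphate pocket, with the chain running the usual way. I'll calculate maps without peptide, build from a known consensus complex, and refine as normal.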